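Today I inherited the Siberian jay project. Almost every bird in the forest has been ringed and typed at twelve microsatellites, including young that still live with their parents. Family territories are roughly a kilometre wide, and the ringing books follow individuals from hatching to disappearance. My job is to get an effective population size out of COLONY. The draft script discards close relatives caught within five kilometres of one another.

Five kilometres spans several territories. I would expect extra thinning to raise Ne, but with nearly everyone genotyped it can lower it substantially. That rests on limited wolf evidence, so I'll start at one kilometre and also run half, two and five, recording sample sizes.

My benchmark will be Ne = (kN − 1)/(k − 1 + V/k), with N territorial adults, and k and V the mean and variance of territory-winning offspring over completed lives. I'll keep the distance that follows it across generations.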